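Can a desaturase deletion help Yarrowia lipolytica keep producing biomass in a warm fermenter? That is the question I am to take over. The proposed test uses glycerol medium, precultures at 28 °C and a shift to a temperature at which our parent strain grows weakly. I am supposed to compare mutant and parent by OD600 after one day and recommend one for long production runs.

One day could sell the mutant short. In CEN.PK-derived baker's yeast in YPD at 40 °C, the density benefit of substituting Kluyveromyces marxianus ERG1 stays undetectable until daily passage three. I can't assume that Yarrowia has any such lag, but repeated hot cultures are my best starting point.

I'll grow five colonies of each strain separately, begin at OD600 0.1, and return each to 0.1 in fresh medium after every 24-hour reading, always at the test temperature. I'll allow about seven passages, check that the densities have stopped drifting, and base my recommendation on that stable comparison.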